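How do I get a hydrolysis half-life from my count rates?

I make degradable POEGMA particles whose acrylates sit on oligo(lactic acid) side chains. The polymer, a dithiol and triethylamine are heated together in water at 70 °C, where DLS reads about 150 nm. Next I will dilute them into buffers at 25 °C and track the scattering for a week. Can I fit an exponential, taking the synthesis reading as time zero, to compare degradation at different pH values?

That fit could report ordinary dissolution as very fast hydrolysis. Heating these ingredients in water can produce small aggregates with no effective network, and those come apart below the cloud point without any bond breaking. Chill some fresh sample in plain water. If scattering drops to about background, there is no gel to degrade.

Make the particles by co-precipitation instead, which is thought to enclose the reagents with the acrylates. Put the polymer in THF at roughly 0.5 mg/mL, with 0.5 mol of dithiol per mole of acrylate and catalytic triethylamine. Without delay, feed it dropwise into three times its volume of deionized water at 70 °C, stirring hard in a vented vessel in the hood. Allow two hours, and introduce buffer only afterward.

Support for this recipe is limited to one copolymer, so verify that yours swells when cooled and shrinks when rewarmed. Then take time zero from the equilibrated, diluted sample at 25 °C. Track diameter too, and call any half-life apparent, since swelling also changes the count rate.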